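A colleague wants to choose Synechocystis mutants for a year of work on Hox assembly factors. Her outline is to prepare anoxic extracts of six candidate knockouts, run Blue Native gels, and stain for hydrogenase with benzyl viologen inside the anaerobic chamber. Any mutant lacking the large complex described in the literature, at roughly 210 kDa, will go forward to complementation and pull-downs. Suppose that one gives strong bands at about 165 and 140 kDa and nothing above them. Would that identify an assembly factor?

It would not, because a normal strain gives that pattern too. With benzyl viologen under chamber gas, anoxic Synechocystis extracts show the 165 and 140 kDa bands but lack the one near 210 kDa. Under 100% H2, that band is prominent with either benzyl or methyl viologen. The low hydrogen content of chamber gas is the probable cause. As outlined, the screen could send all six mutants forward without any having an assembly defect.

I recommend these changes.

First, include wild type and a hox deletion strain. The former shows whether the large form is detectable, and the latter identifies which bands are Hox activity. Keep every extract anoxic and run with 1 mM DTT. Thirty minutes of shaking in air is enough to lose the large band even under pure hydrogen.

Second, load replicate panels equally. Develop one with 1 mM methyl viologen under 100% H2 to see the major forms, and another with 1 mM benzyl viologen under 100% H2, which picks up faint bands too. Use sealed vessels flushed at a safely vented station.

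Third, give a matching panel 1 mM benzyl viologen in the chamber, and record it at the same staining time as its pure hydrogen partner. This separates the gas from differences in extract, load and timing. Let it develop longer, record it again, and then transfer it to 100% H2.

Identical patterns would mean that chamber gas is adequate for that extract and dye. A band that arrives with extra time is slow to stain, while one that arrives only after transfer was present and required richer gas. If the wild type lacks the band under both gases, look for another cause, starting with air exposure.

Advance a mutant only if it lacks the large band in both pure hydrogen stains while wild type handled alongside shows it clearly.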